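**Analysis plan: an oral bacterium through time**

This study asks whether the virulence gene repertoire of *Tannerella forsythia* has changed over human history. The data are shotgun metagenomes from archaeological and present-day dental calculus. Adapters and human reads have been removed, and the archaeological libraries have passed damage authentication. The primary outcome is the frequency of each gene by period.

Species identity will be established before any reference is chosen. We will assemble and bin each metagenome de novo, cluster the resulting genomes with others from across the genus at 95% average nucleotide identity, and verify the clusters phylogenetically. Gene frequencies will then be compared within species, with absences confirmed by read mapping.

This order matters because *Candidatus* Tannerella abscondita, a sister species common in ancient calculus, maps to *T. forsythia* but lacks prtH and forsylisin. Pooling the two would make a change in the species sampled look like the acquisition of virulence.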